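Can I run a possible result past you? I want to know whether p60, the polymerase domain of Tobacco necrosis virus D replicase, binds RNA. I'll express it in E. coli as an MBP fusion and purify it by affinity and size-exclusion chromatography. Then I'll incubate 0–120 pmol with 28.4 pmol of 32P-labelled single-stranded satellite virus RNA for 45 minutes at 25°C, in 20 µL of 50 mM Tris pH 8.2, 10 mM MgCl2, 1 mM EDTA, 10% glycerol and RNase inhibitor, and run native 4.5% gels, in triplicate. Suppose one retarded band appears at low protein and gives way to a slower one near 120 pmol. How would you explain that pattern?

I'll start with the amounts. In 20 µL, the RNA is about 1.4 µM and the protein reaches 6 µM, or about four proteins per RNA. At low input, RNA is in excess, so most bound molecules should carry one protein. Near 120 pmol, there is enough for several each, even if some protein is inactive. A satellite RNA of several hundred nucleotides or more has ample room for polymerases covering perhaps a few tens each. The EDTA leaves about 9 mM magnesium, and 45 minutes should be ample for binding.

Could MBP be causing the shift? It would need roughly micromolar affinity to shift much RNA here, but it is an acidic sugar-binding protein with no appreciable RNA affinity, and it is negatively charged at pH 8.2. I find that unlikely, and an MBP-only lane at 120 pmol would confirm it.

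I also consider aggregation, since the buffer is low in salt. However, the protein has been size-fractionated, and aggregates would usually smear or stay in the well instead of forming a discrete band that succeeds another.

I would explain the pattern as p60 binding the RNA, first as a lower-order complex, probably one protein per RNA, and then as a slower complex carrying additional p60. The extra molecules could occupy separate sites or bind through p60–p60 contacts, and this gel cannot distinguish those possibilities. The pattern alone does not establish cooperativity, exact stoichiometry or sequence specificity, and with this much RNA, the midpoint may reflect titration more than the dissociation constant.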